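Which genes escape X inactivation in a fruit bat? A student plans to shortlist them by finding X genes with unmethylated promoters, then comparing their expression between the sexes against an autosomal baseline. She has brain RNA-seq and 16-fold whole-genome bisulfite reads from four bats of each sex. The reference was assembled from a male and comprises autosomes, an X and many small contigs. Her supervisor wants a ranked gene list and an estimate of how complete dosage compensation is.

**1. Start by verifying each region's linkage from female and male DNA depth. Why does this matter most?**

Both results assume that the genes labelled X are on the X. A male assembly with no named Y can contain megabases of Y within its X or autosomes. Genes there could show unmethylated promoters in pooled data and no female expression, contaminating the shortlist, the dosage estimate and the baseline. Overall X depth would still look about twice as high in females.

**2. How does she make the assignments?**

She normalises each bat's bisulfite depth to its autosomal depth. She retains sites with zero reads, since demanding coverage in both sexes would discard the regions she needs to find.

Next she plots both sexes along all chromosomes, enlarging windows until autosomal ratios settle. Each unplaced contig gets one average, and those with 40 or fewer CpG cytosines are skipped.

She then calculates S = 1 − (mean female depth / mean male depth). Scores below −0.5 indicate X-specific sequence, and scores from −0.5 to 0.5 indicate autosomal or pseudoautosomal sequence. Scores above about 0.7 mark candidate Y, with strong support above 0.95. She adjusts these limits to her histogram's peaks and leaves intermediate scores unassigned. Finding Sry by homology shows where real Y falls, even if the gene is silent in brain.

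**3. What remains before she ranks genes?**

Each candidate block should have coverage in every male, far less in every female, and no female expression. She confirms it by male-specific PCR, remembering that primers may also amplify an X counterpart. A quarter or more of Y fragments can fall short of 0.7, so doubtful regions deserve testing too.

Finally, she drops the misplaced blocks from both the X set and the autosomal baseline. She ranks escape candidates and estimates compensation using the genes whose depth supports X-specific linkage.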